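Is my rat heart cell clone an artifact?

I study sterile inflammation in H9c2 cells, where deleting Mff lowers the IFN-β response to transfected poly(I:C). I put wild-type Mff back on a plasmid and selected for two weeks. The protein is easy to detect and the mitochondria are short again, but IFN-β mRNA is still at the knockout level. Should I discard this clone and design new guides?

Best answer: Calling this an off-target effect could cost you a good clone. Stable wild-type Mff can become overphosphorylated at its AMPK site, supporting fission but not MAVS signaling, so neither of your checks establishes rescue.

Compare the ratio of phosphorylated to total Mff with that in parental cells. Then retest IFN-β against empty-vector controls, stimulating about 24 hours after transient wild-type transfection, or using a stable line carrying your isoform's equivalent of non-phosphorylatable S146A. Evidence comes only from mouse fibroblasts, so let that blot test the explanation in rat cells.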